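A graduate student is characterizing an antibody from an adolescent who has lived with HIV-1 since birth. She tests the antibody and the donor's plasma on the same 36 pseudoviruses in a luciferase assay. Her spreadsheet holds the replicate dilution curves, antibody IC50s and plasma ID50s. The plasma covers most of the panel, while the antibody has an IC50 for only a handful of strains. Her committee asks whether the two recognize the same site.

**Question 1. What should she examine before answering no?**

She should examine where the curves flatten, fitting y = T/[1 + (m/c)^h] with concentration c, midpoint m, slope h and an unconstrained plateau T. An antibody that neutralizes only a third of a virus population has real activity but no IC50 at any dose. Counting IC50s can thus hide a match.

**Question 2. Suppose many plateaus fall short of half inhibition. How should she redo the comparison?**

She should rescore every strain at absolute IC20, which equals m × [20/(T − 20)]^(1/h) when T exceeds 20. Positives must reach 20% reproducibly and dose-dependently within the tested range. Because this threshold is provisional, she must verify that an irrelevant antibody never reaches it and that weak antibodies remain narrow. She then checks overlap with plasma positives and calculates Spearman's correlation against ID50, tying resistant strains last in potency.

**Question 3. What would close overlap and a strongly negative correlation mean?**

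They would support a shared specificity, which she should confirm with epitope mutants that lose sensitivity to both samples. An antibody plateauing below 50% cannot itself generate the plasma ID50, although stronger relatives might.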